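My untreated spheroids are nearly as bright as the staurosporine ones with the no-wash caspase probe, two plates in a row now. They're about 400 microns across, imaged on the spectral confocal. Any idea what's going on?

My best bet is that the untreated spheroids contain real cell death. At 400 microns, many lines develop a stressed or dying core. Look at an optical section around the middle, or a cryosection, since confocal signal fades beyond roughly 100 microns. A bright center with a dark rim, especially with a dead cell dye agreeing, points to this. Seed fewer cells, aim for 200 to 250 microns, and feed the day before treatment.

Next is probe background from too much probe or too long an incubation, which tends to give a diffuse glow or a bright rim. Try a half and a quarter of your concentration, added for only the last hour or two. A gentle medium exchange before adding it also removes debris that picks up dye.

Autofluorescence is the third candidate. Run a lambda scan on an unstained spheroid at identical settings. If it's comparably bright, with a broad spectrum, use it as an unmixing reference or switch to a red probe. Phenol red free imaging medium helps too.

Your positive control may also be weak, because spheroids often resist doses that kill monolayers. Try 1 to 2 micromolar staurosporine for both 6 and 24 hours, and pipette carefully, as the brightest apoptotic cells shed easily.

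One plate should separate these. Include small and large spheroids, each unstained, vehicle treated and staurosporine treated, with and without 20 to 50 micromolar Z-VAD-FMK added an hour before treatment. Signal that the inhibitor removes is caspase dependent, although an already dead core may stay bright. Before setting up, check your existing images for saturation or automatic display scaling, since either can make different samples look alike. Set the gain on the positive control, lock it, and compare at equal depths.

If you need to keep the large spheroids, quantify just the outer 50 microns, and fall back on cleaved caspase-3 staining of sections if the contrast stays poor.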